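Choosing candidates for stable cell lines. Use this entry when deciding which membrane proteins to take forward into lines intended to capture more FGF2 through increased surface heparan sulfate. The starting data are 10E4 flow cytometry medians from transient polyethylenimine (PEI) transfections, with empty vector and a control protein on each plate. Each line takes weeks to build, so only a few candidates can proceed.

1. Treat the ranking as provisional. PEI depletes surface heparan sulfate, so proteins that counteract depletion can beat dose-matched controls yet offer stable lines nothing.
2. Retest candidates and controls with both PEI and Lipofectamine at similar expression, because evidence on how often this happens is scant.
3. Include untreated cells and require lipid-delivered empty vector to match them, since lipids can also disturb staining. Otherwise, try electroporation.
4. Advance candidates that exceed controls and untreated cells with both reagents. Recovery toward baseline only with PEI suggests protection.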